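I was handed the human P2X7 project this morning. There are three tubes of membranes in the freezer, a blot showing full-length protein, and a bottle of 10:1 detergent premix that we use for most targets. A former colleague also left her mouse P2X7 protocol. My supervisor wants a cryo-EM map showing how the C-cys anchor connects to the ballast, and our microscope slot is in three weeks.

My first impulse is to copy the mouse extraction, but its 8 mM cholesteryl hemisuccinate (CHS) is low for the human receptor. I could get a convincing extracellular domain and membrane helices, yet see almost nothing where the anchor and ballast belong. I might not find out until reconstruction.

So I need 40 mM dodecyl maltoside (DDM) with about 17 mM CHS. That is roughly 2:1 by weight, which rules out our premix. For a final volume of 25 mL, I will weigh 511 mg DDM and 258 mg CHS Tris salt, leaving time to sonicate them into solution. Her affinity and size-exclusion buffers can stay, since the extra sterol goes in at extraction.

I want a short screening collection before our slot. I will look for 3D classes that match everywhere except on the cytoplasmic side and record the fraction of complete particles. If that fraction is low and my gel shows intact protein, I will reconsider CHS before blaming flexibility. After all, 17 mM is a working value with no established optimum.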